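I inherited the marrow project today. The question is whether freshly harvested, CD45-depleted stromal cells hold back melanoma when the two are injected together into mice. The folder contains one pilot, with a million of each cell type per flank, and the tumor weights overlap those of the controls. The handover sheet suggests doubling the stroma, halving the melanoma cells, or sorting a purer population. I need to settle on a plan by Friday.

The first two suggestions both give me two stromal cells per tumor cell, which is probably the wrong direction. With this preparation, inhibition can be obvious at one per ten, marginal at one per one, and undetectable at two per one. Subpopulations might cancel each other at high doses, though that is unproven. My first move should be a tenfold cut in stroma.

I'll leave melanoma at 10⁶ cells and add zero, 10⁵, 10⁶, or 2 × 10⁶ stromal cells. I need about twelve mice per arm and weights at two weeks, with 10⁵ versus zero named beforehand as the main test. If mice allow, I'll add 3 × 10⁴, since the optimum could be lower. An arm with 10⁵ CD45-positive cells will tell me whether any added cell would do.

Sorting can wait until I have a dose that works.

The evidence for this curve is narrow, and other groups' findings vary, so I'll believe it once my best ratio repeats with a new isolation. If nothing works, I'll report no detectable suppression at those particular doses.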